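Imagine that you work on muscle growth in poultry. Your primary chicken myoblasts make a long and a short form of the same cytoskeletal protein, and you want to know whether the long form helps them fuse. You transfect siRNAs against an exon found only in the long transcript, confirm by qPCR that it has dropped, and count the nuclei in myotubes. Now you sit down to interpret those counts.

First, ask what happened to the short form. Even without the target sequence, it often rises with one siRNA and falls with another, reproducibly, though usually by less than the target changes. Expect a skewed ratio. For every siRNA, measure both forms against a non-targeting control using 2^(−ΔΔCt), and report both levels and their ratio. If the long form fell to 0.3, a short form at 1.5 would give 0.2, whereas one at 0.6 would give 0.5. The evidence comes from few cell types, so check your myoblasts in three independent transfections.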